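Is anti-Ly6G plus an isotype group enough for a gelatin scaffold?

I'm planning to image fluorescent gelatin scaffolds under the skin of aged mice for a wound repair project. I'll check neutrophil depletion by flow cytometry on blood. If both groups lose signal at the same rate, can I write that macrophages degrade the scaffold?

No, because clearing the blood doesn't guarantee clearing the scaffold. With a subcutaneous hyaluronic acid cryogel in young mice, a regimen that removes nearly all circulating neutrophils leaves about a sixth at the implant. That gel goes on degrading, yet barely breaks down if phagocytes lack their oxidative burst. Whether gelatin in old mice behaves similarly is something you'll have to check.

Harvest scaffolds with their surrounding tissue from both groups on day 1 and close to the control half-life. Count neutrophils using intracellular Ly6G, as your antibody blocks the surface stain. If only the isotype group has them, confirm with a separate marker that they stay absent throughout breakdown. You could then call them dispensable, though that wouldn't single out macrophages.

If some are left, their role is still open. Compare gp91phox-deficient mice with matched controls, and follow scaffolds through irradiation and marrow reconstitution. Both affect neutrophils and macrophages together. If the oxidase proves necessary, delete it in each lineage separately, and credit macrophages if their deletion slows the loss.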